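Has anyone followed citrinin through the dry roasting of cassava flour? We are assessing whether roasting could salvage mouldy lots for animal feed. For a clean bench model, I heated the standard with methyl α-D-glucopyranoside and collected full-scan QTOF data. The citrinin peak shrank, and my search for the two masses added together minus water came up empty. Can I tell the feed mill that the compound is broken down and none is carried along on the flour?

Your vial contained methyl glucoside and no starch. For reasons still unknown, that compound can promote citrinin breakdown while leaving little or no identifiable conjugate, so it cannot tell you what cassava will retain. Your search also targeted the intact ester, which is faint even when conjugation occurs.

Start again with 100 mg cassava starch, 100 µL water and 200 µg citrinin. Let it dry overnight, then roast it open at 140 °C for one hour. Incubate with 100 µL heat-stable α-amylase in 2 mL water at 95 °C for half an hour. Precipitate a cooled aliquot with four volumes of acetonitrile, spin, and dilute to 40% acetonitrile.

Now subtract both H₂O and CO₂ from citrinin plus sugar. In positive mode, extract 369.1544 and 531.2072 within 5 ppm. Expect several isomers ahead of citrinin, and look for a fragment at 207.102.

The evidence for these assignments is limited, so run each ingredient alone, plus a positive control of 20 µg citrinin heated dry with 200 µg glucose (160 °C, 10 minutes). The conjugates' toxicity is untested, so make no safety claim to the mill.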